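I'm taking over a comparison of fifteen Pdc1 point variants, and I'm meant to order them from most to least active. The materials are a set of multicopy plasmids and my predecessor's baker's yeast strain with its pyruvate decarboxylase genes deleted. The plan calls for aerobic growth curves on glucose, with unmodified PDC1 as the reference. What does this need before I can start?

What would it mean if a variant matched PDC1? It might be fully active, or this strain might be unable to grow any faster. Inherited deletion hosts can flatten about a 30-fold range of activity into one slow rate, and my only reference would be flattened too.

So I need the wild-type parent and a known weak enzyme that still works. I'll grow the parent beside the host carrying that enzyme, PDC1 or empty vector, with replicates, in my assay medium.

If PDC1 gets to something like 70% of the parent's rate and plainly beats the weak enzyme, the strain stays. A marginal result means confirming the order biochemically. A tie means I rank by extract activity, without claiming to know what is wrong with the strain.

If we insist on growth data and PDC1 is far below wild type, I'll redo the deletions with Cas9 in a healthy parent and rerun these controls. That route has worked, though perhaps partly through other strain changes. My final picks will get activity and product measurements regardless. First I'll streak out the parent.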